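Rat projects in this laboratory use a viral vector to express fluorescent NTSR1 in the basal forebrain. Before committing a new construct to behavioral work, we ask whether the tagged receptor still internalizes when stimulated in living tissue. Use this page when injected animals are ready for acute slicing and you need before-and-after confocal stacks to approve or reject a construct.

1. **Section at 250 μm and 4 °C.** Use carbogenated solution containing (mM) 87 NaCl, 75 sucrose, 25 NaHCO₃, 25 glucose, 2.5 KCl, 1.25 NaH₂PO₄, 0.5 CaCl₂ and 7 MgCl₂ to limit damage.
2. **Block the receptor while the tissue rests. This step matters most.** Supplement that solution with 1 μM SR48692, incubate for 30 minutes at 33 °C, and keep slices in it at room temperature. Cutting is thought to release neurotensin, which can pull receptors inside even healthy cells. After ordinary recovery, a good construct may thus appear mislocalized and poorly responsive. The best starting time is unknown, but always cover the whole holding period.
3. **Lift the block only at the microscope.** Perfuse drug-free, carbogenated ACSF at 31–34 °C, containing (mM) 125 NaCl, 25 NaHCO₃, 25 glucose, 2.5 KCl, 1.25 NaH₂PO₄, 2 CaCl₂ and 1 MgCl₂. The antagonist binds reversibly, so receptors become available again.
4. **Record a baseline, then give 10 μM PD149163.** This dose is strong enough to act through lingering antagonist. Do not rank constructs by potency or onset speed, which the residue could alter.
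5. **Take stacks every 15 minutes for an hour.** Score vesicle-sized puncta against the slice's first stack, because some are present even with protection. Look for a rise over controls within 15–30 minutes.
6. **Include unstimulated and continuously blocked slices.** Steady or slightly falling counts show that imaging alone is not creating puncta.
7. **Clean between runs.** Wash antagonist-exposed parts with 70% ethanol followed by water, and replace agonist-exposed parts, so the next slice is not dosed accidentally.
8. **Pilot before rejecting any construct.** Support is limited and comes from mouse midbrain, so compare agonist responses in rat slices with and without pretreatment. Extend the washout if well-labeled membranes respond sluggishly. Other receptors need separate validation. Delta opioid receptors, for instance, need electrical activity suppressed by ion substitution instead.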